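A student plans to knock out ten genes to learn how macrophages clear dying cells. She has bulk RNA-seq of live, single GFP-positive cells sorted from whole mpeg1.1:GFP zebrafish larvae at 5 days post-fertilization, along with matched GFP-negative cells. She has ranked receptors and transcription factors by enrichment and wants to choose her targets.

**Does enrichment establish macrophage expression?**

No. Even this early, metaphocytes, neutrophils, dendritic-like cells and NK-like cells transcribe *mpeg1.1* and enter the sort, so their genes can rank highly.

**Would stricter gating rescue the ranking?**

No. Those cells make real GFP and pass both GFP and autofluorescence gates.

**What should precede ordering guides?**

She should sort cells also carrying a red *mfap4* reporter, validate that gate by checking that markers of all four populations fall by qPCR, and retain candidates that stay enriched. Alternatively, single-cell sequencing can show which cells express each candidate.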